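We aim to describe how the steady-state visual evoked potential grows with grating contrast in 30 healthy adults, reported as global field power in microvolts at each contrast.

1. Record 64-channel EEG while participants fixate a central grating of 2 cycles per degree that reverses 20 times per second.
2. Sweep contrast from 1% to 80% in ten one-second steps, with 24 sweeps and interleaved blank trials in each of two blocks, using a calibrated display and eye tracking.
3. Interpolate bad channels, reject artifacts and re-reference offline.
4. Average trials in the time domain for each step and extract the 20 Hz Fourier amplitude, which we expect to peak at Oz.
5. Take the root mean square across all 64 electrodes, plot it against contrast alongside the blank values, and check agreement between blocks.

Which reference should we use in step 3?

The root mean square in step 5 largely settles this. Global field power is the standard deviation of voltage across electrodes, and a root mean square equals that only when the mean across electrodes has been subtracted. With Cz or the mastoids as reference, any 20 Hz response at that site would be subtracted from every channel, so even electrodes far from the visual cortex could appear to respond. That would change the size of the curve, and possibly its shape if the topography shifts with contrast.

I do wonder whether subtracting the mean causes trouble of its own. A focal response at Oz will shrink somewhat and appear with opposite sign at distant electrodes, and 64 channels do not cover the whole head. That would matter for a claim about absolute voltage or frontal sources. Here the aim is the spread of voltage across this montage, which subtracting a common value leaves intact. One noisy electrode could also contaminate the mean, but the outline interpolates bad channels and rejects artifacts before re-referencing.

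Taking Fourier amplitudes discards phase, so I also check the order of steps 3 and 4. Re-referencing comes first, while phase is still present, which is correct. The root mean square of those amplitudes then gives the field strength at 20 Hz, apart from a fixed factor that depends on the amplitude convention. Twenty reversals per second puts the main reversal response at 20 Hz, and each one-second step holds exactly twenty cycles, so it falls cleanly into one frequency bin.

Noise makes amplitudes positive even without a response, which could flatten the low-contrast end of the curve. The interleaved blanks will show that floor. Display calibration and eye tracking cover contrast errors and drifting fixation, and the two blocks will show whether the curve is repeatable.

I am confident that the usual choice is right. Use the common average of all 64 scalp electrodes, computed where you have placed it in step 3, and go ahead as outlined.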